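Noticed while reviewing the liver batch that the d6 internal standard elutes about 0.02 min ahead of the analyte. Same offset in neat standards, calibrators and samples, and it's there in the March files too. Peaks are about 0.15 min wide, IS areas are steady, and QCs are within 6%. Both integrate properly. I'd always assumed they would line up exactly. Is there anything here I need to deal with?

No, there's nothing to fix. This is the normal deuterium isotope effect: deuterated compounds are slightly less retained on reversed-phase columns, and 0.02 min is unremarkable for a d6 label.

An offset only matters when it exposes the analyte and IS to different ion suppression. Yours is about 13% of the peak width, so they largely overlap, and the steady IS areas and QCs within 6% support that the IS is doing its job.

Accept the batch and add a line to the method noting the expected offset, so the next reviewer doesn't query it. I'd only revisit it if the gap widens after a column or gradient change, or if IS areas in samples start departing from those in calibrators.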